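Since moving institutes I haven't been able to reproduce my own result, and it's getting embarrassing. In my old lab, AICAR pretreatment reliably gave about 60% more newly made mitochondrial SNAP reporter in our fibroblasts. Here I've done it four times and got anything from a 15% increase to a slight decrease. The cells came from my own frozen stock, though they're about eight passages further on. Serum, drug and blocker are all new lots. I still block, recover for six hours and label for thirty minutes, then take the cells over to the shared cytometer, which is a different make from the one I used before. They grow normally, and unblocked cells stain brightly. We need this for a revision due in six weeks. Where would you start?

I'd start with the new blocker. If it leaves even a small fraction of the old reporter unblocked, that signal can swamp six hours of synthesis. Bright unblocked cells only show that the dye works.

Label cells immediately after blocking and washing, alongside unblocked cells and dye-treated cells lacking the reporter. The blocked sample should sit near the negative and well below your six-hour signal. If it doesn't, make fresh blocker in dry DMSO and try two to three times the concentration or a longer incubation. Wash thoroughly, since leftover blocker also hides new protein.

Next I'd suspect the AICAR or serum. In the same week, blot for phospho-ACC after an hour or two of treatment. If the response is weak, try fresh AICAR and another serum lot, with A-769662 as a positive control. Check your medium too, because added nucleosides can blunt AICAR's effect.

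The cytometer comes third. Confirm that the laser and filter suit your dye, and run matching lysates on a fluorescence gel. If the increase appears there, fix the settings or gating, or use the gel for the revision. Keep samples cold and the wait short and consistent. Mitophagy can remove labelled reporter while cells are warm, so a longer washout or trip could hide your increase if AICAR speeds clearance. That may not happen fast enough in fibroblasts, so compare aliquots washed cold and read immediately with ones left warm for an hour.

Eight passages can also change fibroblast responses, so thaw your earliest vial today and ask your old lab for the original reagents. If you're still stuck by week three, arrange to run it there.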